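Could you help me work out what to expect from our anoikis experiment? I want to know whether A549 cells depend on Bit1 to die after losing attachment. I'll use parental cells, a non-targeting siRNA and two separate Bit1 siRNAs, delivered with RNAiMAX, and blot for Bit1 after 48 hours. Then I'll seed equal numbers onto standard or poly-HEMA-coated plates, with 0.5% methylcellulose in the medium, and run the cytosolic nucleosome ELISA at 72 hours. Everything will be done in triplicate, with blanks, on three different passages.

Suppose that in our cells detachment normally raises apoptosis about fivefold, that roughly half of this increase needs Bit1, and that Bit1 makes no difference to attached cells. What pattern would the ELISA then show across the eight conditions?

The ELISA measures nucleosomes released into the cytoplasm by apoptotic DNA cleavage. If attached cells give a blank-corrected signal of 1, detachment raises it to 5. Half of that four-unit increase needs Bit1, so complete knockdown leaves 3.

One concern is that knockdown must last until five days after transfection. Silencing commonly persists that long, especially in slowly dividing suspended cells, and erasing the effect would require substantial recovery of Bit1 early in suspension. Partial knockdown is more likely and would merely narrow the gap.

Attached cells will also outgrow suspended ones, which could shrink the apparent fivefold rise if whole wells are compared. Assaying equal cell equivalents at harvest handles this, and the comparison among suspended groups is largely unaffected.

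The expected pattern is therefore about 1 for all four attached conditions, about 5 for suspended parental and non-targeting cells, and about 3 for suspended cells with either Bit1 siRNA, or roughly 3.5 with incomplete knockdown. Both siRNAs would lower the suspension signal by about 30 to 40% while leaving it well above baseline, indicating that Bit1 accounts for part of anoikis in these cells.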